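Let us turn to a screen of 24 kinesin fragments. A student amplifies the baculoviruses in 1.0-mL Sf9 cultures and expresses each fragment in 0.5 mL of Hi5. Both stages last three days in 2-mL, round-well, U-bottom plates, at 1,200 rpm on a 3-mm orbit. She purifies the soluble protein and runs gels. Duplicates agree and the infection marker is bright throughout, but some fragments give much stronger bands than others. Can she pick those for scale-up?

Yes, she can. You would hesitate if these plates had run at 800-1,000 rpm. On this orbit, such speeds can suit healthy Sf9 while letting Hi5 and swollen, infected Sf9 sink, which compromises both the virus stocks and the expression cultures. A faint band might then say little about the fragment. But look at her setting. She used 1,200 rpm at both stages, which is what these cells need in this plate at these volumes. So she ranks the fragments by soluble yield, as usual, and takes the best into flasks.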